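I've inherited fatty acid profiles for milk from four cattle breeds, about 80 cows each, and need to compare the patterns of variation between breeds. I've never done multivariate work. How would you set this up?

I'd log-ratio transform the profiles, run a principal component analysis (PCA) for each breed, and compare the results. PCA condenses many fatty acids into a few axes, whose loadings show which acids rise and fall together. In R:

1. Find out what you've inherited, including units, herd, diet, season, parity and days in milk. Feed strongly affects milk fat, so if each breed came from a different farm, you can't separate breed from farm.
2. Keep the 15 to 25 acids measured reliably in all breeds, with one row per cow. Replace occasional nondetects with about two thirds of the detection limit.
3. Apply a centred log-ratio transform, using clr in the compositions package. Percentages sum to 100, which otherwise creates misleading correlations.
4. Run prcomp on all cows without further scaling, and plot the first two axes coloured by breed. This reveals outliers and average differences.
5. Regress each transformed acid on breed, herd, parity and lactation stage, where known. Keep the residuals, which describe variation among comparable cows.
6. Run a PCA on each breed's residuals, keeping the same number of axes, probably three or four. Compare the breeds' covariance matrices over those axes with KrzCor in evolqg, which scores overlap from 0 to 1.
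7. Shuffle breed labels on the residuals 1,000 times and recalculate. Overlap below nearly all the shuffled values suggests a real difference.
8. Draw four correlation heatmaps with acids in the same order to see where the differences lie, and compare total variances to see whether any breed is more variable.

Expect a contrast between the short and medium chain acids made in the udder and the C18 acids from feed and body fat. Axes can flip sign, swap order or mix by chance, so even a shared pattern can look different between breeds. Don't simply match PC2 with PC2. If you later need to say which axes are shared, get help fitting all breeds together with some axes forced to have identical loadings. Losing little explained variance supports sharing.

If you only need to know whether average profiles differ, use PERMANOVA (adonis2 in vegan) with Euclidean distances on the step 3 data.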